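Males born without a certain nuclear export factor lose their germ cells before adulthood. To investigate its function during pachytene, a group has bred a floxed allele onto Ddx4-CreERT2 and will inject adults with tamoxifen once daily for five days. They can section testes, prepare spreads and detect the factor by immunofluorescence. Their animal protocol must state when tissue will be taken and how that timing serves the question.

**1. Which time points should the protocol request, and why?**

It should request a pilot on days 0, 2, 4, 6 and 8, counted from the final injection, with priority for the earliest three. A delay of weeks assumes that the factor must be diluted by mitosis, whereas spermatocytes may degrade it in a few days. The germ cell loss in null males also warns that deficient cells could die quickly. Without replacement from healthy precursors, the factor-negative fraction will peak and then sink as cells with an intact gene come to dominate. A late harvest would make both the deletion and its effects look mild.

**2. What is measured, and how does it determine the harvest day?**

Stage sections from knockouts and tamoxifen-treated controls with peanut agglutinin. Count mid-to-late pachytene cells per tubule by SYCP3 and H1t, and locate dying cells by TUNEL. Co-stain for the factor, keeping separate tallies for zygotene and pachytene. Sections are essential because spreads lack absolute counts and testis blots mix protein loss with cell loss.

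Usable yield equals the target count times its negative fraction. Harvest at the first point where negative cells form the majority and the count still approaches that of controls. Even two extra days can cost well over half the population. Day 2 is a starting estimate drawn from one gene and driver, so prolong the pilot if depletion deepens without any drop in numbers.

**3. What must be checked before interpreting a defect?**

Verify depletion in each animal, since recombination varies. Then inspect the series for selection: fewer pachytene cells, a smaller negative share among them, and zygotene cells that stay negative together suggest death or upstream arrest.

Lastly, establish when the factor was lost. Pachytene occupies about seven days, so cells near its end on day 2 entered it before dosing stopped. If zygotene cells on day 0 retain the factor and show normal RPA2 foci, the defect probably began within pachytene. Such cells reveal whether synapsis is maintained, and do not test its initial assembly.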